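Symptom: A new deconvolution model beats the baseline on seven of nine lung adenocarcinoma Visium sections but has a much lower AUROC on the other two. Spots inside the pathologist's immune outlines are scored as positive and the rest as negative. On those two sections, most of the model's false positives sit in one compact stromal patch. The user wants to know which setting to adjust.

The errors form one compact patch, just as an infiltrate left out of the outlines would. Finding one lowers a model's score, so check the labels before tuning. Collect both models' high-scoring unmarked spots, equally many random spots, and some outlined positives. Have another pathologist rate shuffled, spot-sized crops as low, middle, or high infiltration without seeing groups or predictions. If the disputed spots outrank the random ones in a one-sided rank-sum test and look like the positives, the outlines are probably incomplete. If they resemble the random ones, suspect the model.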